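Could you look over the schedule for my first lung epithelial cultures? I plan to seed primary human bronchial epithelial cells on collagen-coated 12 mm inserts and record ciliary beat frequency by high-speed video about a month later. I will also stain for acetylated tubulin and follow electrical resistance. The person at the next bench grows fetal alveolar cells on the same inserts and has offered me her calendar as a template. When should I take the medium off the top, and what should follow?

Take it off as soon as the monolayer is confluent, as is usual for airway cultures.

Your neighbor's calendar may include a long wait before that step, and for her cells there is a good reason. In primary fetal human alveolar cultures grown in supplemented medium, HTII-280+ type II cells accumulate after the sheet closes and become more numerous submerged than exposed to air. Lifting at confluence probably leaves fewer, so those cultures are kept covered for 7–14 days.

Your cells are bronchial, and they have no type II population to build. You also need cilia, and submersion suppresses ciliation. Borrowing her delay would only hold back the thing you want to measure.

Start by seeding the coated inserts at the density recommended for your cells, with your usual airway expansion medium in both chambers. You do not need her alveolar supplement mixture.

Inspect the inserts daily, including the edges of the membrane. Once the sheet is continuous, aspirate the apical medium without touching the cells and put airway differentiation medium in the lower chamber.

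Change that medium every two to three days. Check that the surface stays free of medium leaking up from below, and rinse it gently with warm buffered saline when mucus builds up. To measure resistance, add apical liquid briefly, subtract the reading from a blank insert, multiply by the membrane area and remove the liquid again.

Allow about three to four weeks at the air–liquid interface for cilia to develop. Then film several fields per insert at a controlled temperature, because beat frequency changes with temperature. Fix the inserts afterward and stain for acetylated tubulin to assess ciliary coverage.

There is no need for HTII-280 staining or a trial of different lifting dates. Write your own calendar, with the airlift on the day the cells reach confluence.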